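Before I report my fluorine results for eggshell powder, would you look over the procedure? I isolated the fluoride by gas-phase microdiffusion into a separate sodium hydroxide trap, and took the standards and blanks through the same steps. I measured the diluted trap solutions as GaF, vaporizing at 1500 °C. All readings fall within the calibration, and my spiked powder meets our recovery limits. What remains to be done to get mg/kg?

Only the arithmetic remains. Vaporizing well above 1300 °C causes trouble when calcium or phosphate enters the furnace, because heat promotes calcium's competition for fluorine and phosphate's spectral overlap. Your diffusion step left both behind, as neither is volatile, and your standards share the trap matrix. Keep the 1500 °C results. Read each blank-corrected concentration in mg/L from your calibration, expressed as concentration in the trap, and apply any extra dilution factor. Multiply by the trap volume in liters, divide by the powder mass in kilograms, and report the replicate mean and spread.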